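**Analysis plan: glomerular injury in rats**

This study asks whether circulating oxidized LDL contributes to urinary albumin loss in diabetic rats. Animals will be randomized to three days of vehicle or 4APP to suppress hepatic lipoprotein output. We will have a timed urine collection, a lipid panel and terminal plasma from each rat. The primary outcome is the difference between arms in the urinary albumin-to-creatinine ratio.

Albumin loss will count as a test of the hypothesis only if oxidized LDL per mL falls beyond assay error and control variability. We will measure it by E06 immunoassay in equal volumes of antioxidant-protected EDTA plasma.

The lipid panel verifies drug action alone. Exposure is approximately LDL concentration times oxidation per unit, and in mice a near doubling of the second can cancel a halving of the first. Whether rats respond similarly is uncertain. If exposure persists, we will call a null outcome inconclusive and pilot an additional intervention against oxidation.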